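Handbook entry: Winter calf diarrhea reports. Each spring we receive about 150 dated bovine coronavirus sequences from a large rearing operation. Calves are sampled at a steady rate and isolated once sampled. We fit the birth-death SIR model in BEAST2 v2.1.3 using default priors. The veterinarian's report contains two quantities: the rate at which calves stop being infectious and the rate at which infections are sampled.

1. Identify the requested parameters, because they determine the method. This configuration can put population size N roughly five times too high and per-pair transmission β roughly ten times too low. Those two call for a cross-check by approximate Bayesian computation with a tree-shape kernel, which matches simulated trees to the observed one. This report needs only removal and sampling rates.

2. Run BEAST2 as usual. It generally estimates both requested rates well, and switching to the kernel method would tend to make them less accurate.

3. Compare independent chains, discard burn-in, and inspect effective sample sizes, because poorly mixed chains give unreliable summaries.

4. Confirm the sampling and isolation records, since the model assumes constant sampling and no transmission afterward.

5. Analyze a few simulated alignments with known rates and a similar sampling schedule. Experience differs among laboratories, so confirm that the rates are recovered under our conditions.

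6. Report both posterior medians with their credible intervals, so that the veterinarian can see the uncertainty.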